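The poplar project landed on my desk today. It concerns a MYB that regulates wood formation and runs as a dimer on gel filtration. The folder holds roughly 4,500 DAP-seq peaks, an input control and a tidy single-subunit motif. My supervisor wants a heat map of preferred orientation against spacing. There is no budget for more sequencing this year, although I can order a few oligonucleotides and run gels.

I should learn complete motifs for the closest spacings before marking any of those cells empty. With a gap of 0–1 bp, one subunit may read bases unlike its usual motif. A map of consensus pairs, even allowing a mismatch, could be blank exactly where dimeric sites are most frequent.

SELEX with long inserts would be the established route, but I can't afford it, and routine discovery on so few peaks will probably miss long motifs. My substitute is untested, so I'll set aside validation peaks first. In the remainder, I'll align single monomer matches in one orientation, look for words enriched at fixed distances beside them, and build full-width matrices from those subsets.

On the reserved peaks, I'll start at p = 0.00001 and divide real hits by hits after shuffling. Then I'll swap the informative bases in each matrix's unfamiliar half. Unless most matches disappear, I may just be rediscovering the monomer. Survivors get a gel shift against a single-site probe before joining the conventional arrangements on my map.

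Few altered sites are firmly established. If both learned halves look ordinary, I can use pair counts.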